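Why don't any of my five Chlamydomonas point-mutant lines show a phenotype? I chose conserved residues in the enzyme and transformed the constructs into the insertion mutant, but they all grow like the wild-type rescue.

Most likely the mutants retain enough activity for growth. Many enzymes are present in excess, and picking healthy transformants can favor high expressers that mask a defect.

First, check that the untransformed insertion mutant clearly grows worse in the same experiment. If it doesn't, you need conditions that demand the enzyme, such as minimal medium instead of TAP for a photosynthetic defect. If it does, confirm that your lines retain the insertion and carry the intended substitutions.

Then compare several independent lines per construct, with near-native protein levels by western blot, in spot dilutions. Include a catalytically dead control. If that rescues, retest it at the lowest expression where wild type still rescues before concluding that growth doesn't need catalysis, since a supposedly dead mutant may keep enough activity if cells need only traces of the product. If growth still matches, assay activity in extracts, which can reveal large losses that growth hides.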